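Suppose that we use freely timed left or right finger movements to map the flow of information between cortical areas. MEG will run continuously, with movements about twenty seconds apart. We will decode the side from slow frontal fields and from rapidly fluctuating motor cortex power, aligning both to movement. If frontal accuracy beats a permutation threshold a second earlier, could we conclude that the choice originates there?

The two signals differ in speed as well as location. Whenever a measure responds to an incidental property, whichever group has more of it is credited with more of the thing under study. In older adults, for example, low spinal fluid protein can appear linked to white matter damage, possibly because enlarged fluid cavities both dilute the protein and contaminate the scan.

Here the incidental property is relaxation time, or how long a signal remembers its state. Alignment keeps the occasions when a state ended in movement and discards those when it came to nothing. A slow signal that differs by side at movement must also differ somewhat beforehand, so in models it produces an early rise even when it cannot forecast the choice. The frontal area could win on slowness alone. Permutation would miss this, because the selected epochs really do differ.

The earlier onset would therefore not locate the decision. Sample past-only windows at regular times across all waits, and test each area's prediction of the next choice on held-out blocks. Then estimate both relaxation times and simulate each area's dynamics, releasing movements from side-associated states through an independent random gate at the observed rate. If the aligned analysis of these simulations reproduces the frontal lead, do not cite it as evidence of earlier choice.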